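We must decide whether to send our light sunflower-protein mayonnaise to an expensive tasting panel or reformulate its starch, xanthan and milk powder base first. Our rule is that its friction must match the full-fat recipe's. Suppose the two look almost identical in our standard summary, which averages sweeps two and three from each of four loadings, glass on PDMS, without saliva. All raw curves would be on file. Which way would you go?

That summary cannot establish a match. Repeated sweeping can lower friction proportionally more in the light mayonnaise, so leaving out sweep one can conceal nearly all of the full-fat advantage.

Retrieve the raw curves, average each sweep number separately across the four loadings, and compare the recipes at sweeps one, two and three. The first isn't necessarily closest to eating, but a gap there still counts against a match. Book the panel if all three comparisons meet your tolerance. If any clearly fails, reformulate under your rule.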